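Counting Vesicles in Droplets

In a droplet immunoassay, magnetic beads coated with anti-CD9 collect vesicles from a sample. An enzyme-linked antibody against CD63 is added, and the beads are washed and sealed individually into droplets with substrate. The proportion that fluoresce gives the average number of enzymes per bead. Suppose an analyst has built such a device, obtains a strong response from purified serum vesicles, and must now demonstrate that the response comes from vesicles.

A quick test with Tween-20 could wrongly condemn this device. Seeing the response survive detergent, the analyst would blame nonspecific binding. Yet a droplet lights up for any object that links the two antibodies, and a scrap of membrane will do. Concentrations up to 15% can even double or nearly triple a two-marker signal, probably by multiplying such scraps.

A useful negative requires pieces so small that they seldom hold both proteins. About 20 minutes of sonication, with cooling and without detergent, is the better-supported way to reach background. Establish the duration by treating identical portions for 0, 5, 10, 20 and 30 minutes. Load equal amounts, include a blank, and compute from the enzymes per bead:

Remaining fraction = (treated − blank)/(untreated − blank)

Select the earliest time at which this fraction flattens near zero. Where possible, verify with single-protein assays that both antigens remain recognizable.

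Fragmentation is an inferred explanation, and the size of the effect is not established for every antibody pair or instrument. Each new system therefore needs its own time course.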